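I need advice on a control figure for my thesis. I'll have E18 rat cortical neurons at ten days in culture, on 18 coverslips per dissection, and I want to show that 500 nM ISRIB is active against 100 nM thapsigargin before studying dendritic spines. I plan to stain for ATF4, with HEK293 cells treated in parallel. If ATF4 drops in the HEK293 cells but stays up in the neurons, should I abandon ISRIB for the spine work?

A figure concluding that the neurons ignore ISRIB could be wrong even with flawless staining. At those concentrations, ISRIB suppresses ATF4 in HEK293 cells, but in embryonic rat cortical cultures it leaves neuronal ATF4 largely in place while returning part of the neurons' protein synthesis. Your design omits the output that would show it working. Not every lab sees this pattern, so let the figure test it in your hands.

1. Divide each dissection's coverslips into six for vehicle, six for thapsigargin, and six for thapsigargin with ISRIB. Match the solvent across them.
2. Reserve three from each group for translation, which is the essential addition. Five hours into treatment, switch them to methionine-free medium with 50 µM homopropargylglycine. Fix 30 minutes later, develop the label by click chemistry, and record fluorescence per neuron.
3. Fix the other three at six hours. Stain ATF4 together with MAP2 and measure the nuclear signal in MAP2-positive cells. ISRIB does lower ATF4 in the non-neuronal cells, so keep them out of this average.
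4. Plot both outputs against the vehicle baseline, and repeat across dissections. ATF4 alone is fine for the HEK293 panel.
5. Ask whether stressed neurons make more protein with ISRIB than without it. Expect an incomplete rescue. A rise in synthesis beside persistent ATF4 shows that the drug is active and that the marker misses it in your culture.

In the legend, describe the persistence without assigning a mechanism, since its cause is unknown.

Then consider what the spine experiment requires. If it needs ATF4 held down, use the PERK inhibitor GSK2606414 at 2 µM, which does that strongly in these neurons while restoring about as much translation as ISRIB. If it needs synthesis partly restored, and your labeling confirms that, carry on with ISRIB.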